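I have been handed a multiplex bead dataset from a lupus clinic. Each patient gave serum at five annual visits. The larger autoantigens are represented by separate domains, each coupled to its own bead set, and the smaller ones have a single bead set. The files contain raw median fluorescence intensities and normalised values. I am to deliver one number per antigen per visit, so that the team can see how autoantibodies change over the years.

These readings arise because each bead set captures the antibodies against one piece of a protein. Each piece therefore has its own history. An immunodominant domain may have levelled off, or filled its beads' binding capacity, before enrolment, while responses to neighbouring domains are still developing.

If I take the highest domain, I could report five years of stability for a changing response. Nor can I reassure myself by seeing that the top domain never switches, because that is exactly what a stuck domain would do. The evidence for this is slim and comes from printed arrays, so I need to test it on these beads.

First, I will work with normalised log values and compute Pearson correlations over visits for every domain pair within each patient and antigen. Five points give noisy estimates, so I will average across pairs and patients.

Second, I will use antigens near background as my reference, flagging strongly bound antigens whose domains agree no better.

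Third, I will plot the domains over time and inspect the raw fluorescence for a ceiling. This is the deciding step. A high, level domain above moving ones needs a different score. One unsaturated responder among silent domains can keep the maximum, and parallel domains make the choice unimportant.

Fourth, I will not delete a domain just for being bright. If the lab can run unrelated human monoclonal antibodies, a lack of binding would argue against sticky beads.

Fifth, wherever change is masked, I will add all the domains' log values, including the dominant one, and divide by their number. The set stays identical each year, and antigens with one bead set keep their value.

Finally, I will overlay the mean, maximum and individual trends. If the mean still obscures change, I will also report the dominant domain and the remainder separately.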